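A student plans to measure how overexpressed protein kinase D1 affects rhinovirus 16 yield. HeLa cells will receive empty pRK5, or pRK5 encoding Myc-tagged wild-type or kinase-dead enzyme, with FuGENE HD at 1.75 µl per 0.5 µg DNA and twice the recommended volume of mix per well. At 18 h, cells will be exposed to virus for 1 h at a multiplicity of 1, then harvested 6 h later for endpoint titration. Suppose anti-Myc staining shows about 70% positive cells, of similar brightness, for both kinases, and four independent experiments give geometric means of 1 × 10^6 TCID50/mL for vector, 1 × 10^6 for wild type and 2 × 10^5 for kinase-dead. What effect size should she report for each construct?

The doubled transfection mix could stress cells or induce antiviral defences. However, all three groups receive the same reagent and DNA load, so shared stress cancels in the ratios. To explain the result, it would have to be fivefold more suppressive with the kinase-dead plasmid alone. That is unlikely when the nearly identical wild-type plasmid, expressed at a similar level, matches the vector.

Incomplete transfection sets a limit on the effect. If 30% of cells express nothing and produce virus normally, even a complete block in the rest leaves about 3 × 10^5 TCID50/mL. The observed 2 × 10^5 is slightly lower, but the gap is only 0.18 log, comparable to ordinary endpoint titration error, and staining can miss weakly expressing cells. Six hours allows roughly one cycle, so spread adds little. The result is compatible with strong inhibition in expressing cells, but cannot support a numerical correction for transfection efficiency.

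She should report wild type as 1.0 times vector, meaning no detectable change, and kinase-dead as 0.2 times vector, a fivefold reduction (80%, or 0.7 log10). These are whole-culture effects at about 70% transfection, with confidence intervals calculated from the four experiments' log ratios.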